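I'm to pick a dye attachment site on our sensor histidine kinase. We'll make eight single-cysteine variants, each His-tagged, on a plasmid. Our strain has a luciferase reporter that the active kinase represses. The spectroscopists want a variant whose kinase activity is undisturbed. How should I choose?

The handy test would have me certify a part from an outcome several steps downstream. Such outcomes often max out on a fraction of normal activity, leaving big losses invisible. A Borrelia mutant that colonises poorly can equal its parent in immunodeficient mice, probably because both approach a ceiling on bacterial numbers.

My ceiling is full repression. A badly weakened kinase can still keep the cells dark, so I could hand over a damaged protein as normal.

Dark variants therefore stay unresolved until I measure autophosphorylation. Neither a Western nor extra cultures can decide it. I'll purify them alongside wild type and a control with alanine replacing the phosphoaccepting histidine, incubate equal amounts with [γ-32P]ATP, and compare label per protein at linear-range times. After three repeats, I'll choose a variant whose slope matches wild type's.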